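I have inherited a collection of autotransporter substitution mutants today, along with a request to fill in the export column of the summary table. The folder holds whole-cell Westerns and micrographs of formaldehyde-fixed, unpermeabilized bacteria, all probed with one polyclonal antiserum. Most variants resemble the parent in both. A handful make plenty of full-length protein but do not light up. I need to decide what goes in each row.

I should enter "not detected by this antibody" for that handful and test their exposure without relying on the serum's surface epitopes. The bright variants can go down as exported.

My reason is that the blot only proves recognition of unfolded protein. On a fixed cell, the serum may depend on very few sites. One changed residue can apparently rearrange enough of the passenger to conceal them, although it still gets out and does its job.

Protease shaving comes first, since it needs no cloning. I'll start with 20 µg/mL proteinase K on unfixed cells at 10^9 cells/mL and 37°C, timing it so the parent's passenger goes and a protease-sensitive periplasmic marker stays. After stopping the reaction, I'll blot treated and untreated samples. The same serum will do, as everything is denatured by then.

Next I'll put triple FLAG near the passenger's C terminus in parent and mutants, clear of the substitutions, and check that expression holds. I'll co-stain with anti-FLAG and serum, including untagged and export-defective cells. If this passenger is normally released, I'll also blot filtered, precipitated medium for the properly cleaved product and check for lysis.

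Exposure in any test earns "exported", though I want two. "Defective" requires expression, protection from shaving, no surface tag and no release. It also requires digestion once I permeabilize the cells, or I could be looking at a resistant fold. Disagreements get "unresolved".

For exported but dark variants, I'll compare partial digests with the parent over time on FLAG blots. Any shed protein goes on native gels with and without 10 mM DTT, since SDS gels can miss small disulfide loops. Differences surviving release would implicate the protein itself over lipopolysaccharide masking.

The effect is thinly documented and its mechanism inferred, so I won't presume the outcome. I'll keep to one strain because background can change staining.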